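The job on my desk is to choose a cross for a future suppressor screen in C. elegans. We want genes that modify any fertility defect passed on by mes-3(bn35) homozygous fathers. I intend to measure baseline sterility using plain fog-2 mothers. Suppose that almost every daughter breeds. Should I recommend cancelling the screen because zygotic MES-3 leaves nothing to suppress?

I shouldn't cancel on that basis. These fathers produce mostly sterile hermaphrodites, even heterozygous ones, with mes-3/+; fem-2(ts) mothers, and reportedly both maternal mutations matter. My baseline needs that positive control. I'll shift mes-3(bn35)/hT2-GFP; fem-2(b245ts) L4s from 15 °C to 24 °C, then mate their feminized GFP-positive daughters to first-generation homozygous males or heterozygous controls raised at 15 °C. After rearing the broods at 15 °C, I'll compare fathers within each offspring genotype. Once the expected contrast appears, I'll build the screen on that cross.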